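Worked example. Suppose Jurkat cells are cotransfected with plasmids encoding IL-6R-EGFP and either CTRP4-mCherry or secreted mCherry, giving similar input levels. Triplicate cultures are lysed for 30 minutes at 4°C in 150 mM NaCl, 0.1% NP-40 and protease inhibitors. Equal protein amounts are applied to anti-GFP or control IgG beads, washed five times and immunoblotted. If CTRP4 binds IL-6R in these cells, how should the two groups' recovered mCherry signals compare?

Let's follow the mCherry. The anti-GFP beads capture IL-6R-EGFP, so mCherry should survive five washes mainly when something ties it to that receptor. CTRP4 could supply that link, whereas secreted mCherry carries the same tag through the same secretory compartments without it. With similar inputs, we have a fair comparison. EGFP and mCherry also share too little sequence for ordinary anti-GFP antibodies to capture mCherry directly.

Could we lose a real complex during extraction? The 0.1% NP-40 is on the gentle side and may leave some receptor in the pellet. However, it is above the concentration at which the detergent forms micelles, and we need only enough of an overexpressed, single-pass receptor to see on a blot. Cold buffer with physiological salt favours keeping partners together. A rapidly dissociating complex could wash away, but nothing here points to one, and partial loss would weaken the band without reversing the comparison.

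We might also wonder whether overexpression in a transformed line drives an association that primary T cells would never show. High concentrations can favour weak binding, which would matter if we claimed a physiological interaction. Here, though, we are asked what follows if the proteins bind in these transfected Jurkat cells, so that concern leaves our prediction unchanged.

We should therefore recover clearly more mCherry signal on anti-GFP beads from the CTRP4-mCherry group than from the secreted mCherry group, given comparable recovery of IL-6R-EGFP. The band should run at the fusion's size, roughly 60 to 65 kDa. Secreted mCherry, at roughly 27 kDa, should be visible in its input but faint or absent in the pulldown, and both IgG controls should be near background. That pattern would support a CTRP4-dependent association with the tagged receptor in these cells.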